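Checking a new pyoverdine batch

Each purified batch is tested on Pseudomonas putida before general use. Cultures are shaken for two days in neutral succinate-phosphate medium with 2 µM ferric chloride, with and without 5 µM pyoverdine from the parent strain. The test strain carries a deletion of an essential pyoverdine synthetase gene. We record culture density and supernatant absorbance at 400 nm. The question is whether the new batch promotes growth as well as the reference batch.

The choice of iron salt can reverse a test of induced pyoverdine synthesis. Ferric chloride leaves untreated producers making so much pigment that a supplement appears inhibitory, and such tests call for fresh ferrous sulfate. This strain cannot synthesize pyoverdine, so it has no background production to distort the comparison. Use the standard ferric medium.

1. Prepare replicate flasks with no supplement, the reference batch or the new batch. Use acid-washed glassware, because stray iron can mask a growth benefit.
2. Add ferric chloride to 2 µM after the pyoverdine, so that the iron can be bound before it precipitates. Poor iron availability in the unsupplemented flasks is useful here.
3. Inoculate lightly from one washed starter, so that all flasks begin alike.
4. Shake for two days and measure optical density at 600 nm, where the pigment contributes little.
5. Confirm that the reference improves growth over the unsupplemented control, which shows that the assay is responsive.
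6. Accept the new batch if its benefit matches the reference within normal replicate variation, since growth promotion is the property being checked.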